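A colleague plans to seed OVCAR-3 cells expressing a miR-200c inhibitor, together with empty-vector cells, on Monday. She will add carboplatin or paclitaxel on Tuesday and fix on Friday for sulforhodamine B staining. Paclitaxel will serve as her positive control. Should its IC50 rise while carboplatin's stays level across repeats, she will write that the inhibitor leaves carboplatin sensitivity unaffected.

Friday is too early to support that sentence. These cells look normally sensitive to carboplatin after 72 hours, although their resistance exceeds tenfold after 120. The positive control would falsely reassure her, because paclitaxel resistance shows up sooner.

She should dose a duplicate carboplatin set on Tuesday and fix it on Sunday, including lower concentrations and confirming that untreated wells keep growing. For each day, she should normalize each line to its untreated wells and calculate IC50(inhibitor)/IC50(vector). The plan can go ahead once the Sunday plates are added.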